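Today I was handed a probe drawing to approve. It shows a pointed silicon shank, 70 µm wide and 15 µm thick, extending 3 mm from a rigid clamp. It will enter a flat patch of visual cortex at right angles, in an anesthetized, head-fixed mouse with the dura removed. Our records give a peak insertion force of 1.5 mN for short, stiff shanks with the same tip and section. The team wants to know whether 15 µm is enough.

I first need to decide how the tip is supported. On a ganglion or peripheral nerve with its sheath intact, a point can slide over the curved surface or push the whole structure aside. There I would treat the tip as free, with an effective length factor of K = 2, and need about twice the thickness. This probe goes squarely into flat cortex in a fixed head. There is no slope to slide down and nothing to roll away, so the ordinary fixed-pinned value, K = 0.7, is reasonable.

Next I check the force. It came from shanks too stiff to buckle, so it should include the difficult entries as well as the easy ones. I can use F = 1.5 mN.

The shank will bend most easily through its thickness. Its smallest second moment of area is I = wt³/12 = 70 × 15³/12, or about 19,700 µm⁴, which is 1.97 × 10⁻²⁰ m⁴.

The effective length is KL = 0.7 × 3 mm = 2.1 mm. Taking E = 169 GPa, I get a buckling load of π²EI/(KL)², or about 7.4 mN.

Working backward, the minimum thickness is t = [12F(KL)²/(π²Ew)]^(1/3), or about 9 µm. If we changed the section, I would update the force and repeat the calculation, but our measurement already matches the drawing.

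Then I consider the margin. The predicted capacity is about five times the insertion force. Even if fabrication leaves the shank 1 µm too thin, it should carry about 6 mN, which leaves plenty of room for variation between sites.

Finally, I will record force and video during the first insertions. An abrupt force drop will indicate puncture, whereas bowing without that drop would send me back to check the alignment and load.

I am approving 15 µm. A thicker shank would displace more cortex than this job requires.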